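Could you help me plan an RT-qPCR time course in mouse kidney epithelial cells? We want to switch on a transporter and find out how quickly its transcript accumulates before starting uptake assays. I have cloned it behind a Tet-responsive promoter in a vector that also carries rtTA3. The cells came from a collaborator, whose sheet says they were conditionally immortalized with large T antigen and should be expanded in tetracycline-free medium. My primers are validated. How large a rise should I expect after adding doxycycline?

Fold induction depends on the untreated baseline, and that baseline is set by every activator in the cell, including any installed during immortalization. Your collaborator's sheet hints that T antigen is under Tet-Off control. If so, the cells contain tTA, which binds the same operators as rtTA3 and will drive your transporter without doxycycline. Adding the drug merely exchanges one activator for the other. The vector alone suggests a rise of roughly 10- to 100-fold, but with tTA present I would expect a high start and little gain. Tetracycline-free medium leaves tTA fully active.

1. Ask for the derivation records. List every introduced regulator and identify the promoter controlling T antigen. This matters most, because the prediction depends on it.

2. Transfect parental cells with a Tet-responsive reporter lacking rtTA. Strong signal that doxycycline suppresses indicates tTA. Use parental cells for any tTA PCR too, since rtTA3 is closely related.

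3. Pilot your complete vector with and without doxycycline at 0, 24 and 48 hours. The flat response is inferred from the mechanism, so it needs measuring.

4. Calculate ΔCt as transporter Ct minus reference Ct, then fold induction as 2^(untreated ΔCt − treated ΔCt). Inspect baseline ΔCt before normalizing. A ratio near one with abundant transcript suggests the promoter was already on, whereas scarce transcript suggests failed delivery or activation.

5. Measure parental growth with and without doxycycline. The drug could shut down T antigen and change proliferation independently of your transporter.

6. If tTA is active, get your timed onset from a cumate switch, transient transfection or a tTA-free host. If it is absent, ordinary Tet-On expectations apply.

Either way, label a sample uninduced only after confirming that its expression is a small fraction of the induced level.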